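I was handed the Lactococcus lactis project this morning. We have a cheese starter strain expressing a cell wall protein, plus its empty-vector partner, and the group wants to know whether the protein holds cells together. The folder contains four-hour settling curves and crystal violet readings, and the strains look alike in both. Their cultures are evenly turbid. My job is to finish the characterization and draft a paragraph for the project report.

I can't write "no effect on cohesion" yet. Settling needs free cells to collide and build sinking clumps, and crystal violet needs them to attach to a surface. A protein that grips only between tightly packed neighbours could escape both. I need to pack the cells myself and watch how quickly they come apart.

I'll grow both strains to late exponential phase, dilute in growth medium to OD600 0.5, and spin 5 mL in identical 15 mL tubes at about 3,200 × g for 5 minutes at 4 °C. Then I must leave the pellet and supernatant exactly where they are. Vortexing out of habit would erase what I want to measure.

The tubes go on the roller at 33 rpm at room temperature. At 0, 30, 45, 60, 90 and 120 minutes, I'll read three 100 µL samples from the top. These settings have little evidence behind them and may not suit Lactococcus, so I'll first tune the spin and timing until the control clouds the liquid over several readings. After each run, I'll resuspend everything and compare total OD, in case growth or lysis differs.

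I need at least three independent experiments, each with four-hour settling alongside. For every curve, I'll multiply each time interval by the mean of its two OD readings and add the products. Those areas go into a one-way ANOVA with Tukey's test, with experiments as replicates.

A smaller area would suggest stronger cell associations, although packing or sticking to the tube could contribute. It wouldn't tell me bond strength, prove direct binding or show a role in cheese. To call it negative, I need confirmed surface display and a confidence interval for the area difference inside a margin that I'll set today. The report will give settling, biofilm and dispersal their own sentences.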